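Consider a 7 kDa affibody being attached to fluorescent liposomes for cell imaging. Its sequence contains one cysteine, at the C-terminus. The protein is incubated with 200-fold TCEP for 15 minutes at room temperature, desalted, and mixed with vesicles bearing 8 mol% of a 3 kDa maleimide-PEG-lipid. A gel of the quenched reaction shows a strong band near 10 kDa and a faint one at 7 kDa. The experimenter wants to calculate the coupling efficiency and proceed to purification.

Extra lipid anchors become a concern when reduction can expose extra thiols. In a nanobody, for example, this TCEP treatment can apparently open the buried disulfide, and a maleimide-rich surface can then capture up to three cysteines. Such proteins call for milder reduction and a lower maleimide density.

This affibody has a single cysteine and therefore no internal disulfide. TCEP simply frees that thiol from any dimers or disulfide-linked caps. The gel agrees, since the shift divided by the lipid mass is (10 − 7) / 3, or one anchor. The usual reading is correct, and the reaction conditions can stand.

Measure the background-subtracted intensities of both bands in an unsaturated image, and calculate efficiency as conjugated / (conjugated + free). Use a sample taken before dialysis, because removing uncoupled protein would inflate the answer. A strong product band beside a faint starting band means that most of the protein has coupled as intended.

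Then dialyse through a membrane that passes free affibody while retaining liposomes. Confirm targeting on receptor-positive and receptor-negative cells, including competition with free affibody.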